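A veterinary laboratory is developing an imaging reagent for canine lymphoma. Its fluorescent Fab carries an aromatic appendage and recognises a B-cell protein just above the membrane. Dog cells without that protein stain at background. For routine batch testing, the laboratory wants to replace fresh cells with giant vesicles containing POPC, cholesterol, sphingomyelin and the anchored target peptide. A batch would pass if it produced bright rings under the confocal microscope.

**Question 1. Could a batch that has lost antigen recognition still pass?**

Yes. The appendage can attach the Fab to an uncovered bilayer with no help from the binding site. Cholesterol encourages this, as does phosphatidylethanolamine, probably because small headgroups expose hydrophobic regions. Sphingomyelin and phosphatidylserine lessen it. The dog cells are probably protected by their hydrated sugar coat, so their clean staining says little about vesicles that lack one.

**Question 2. How should the test vesicles be made?**

They need a PEG coat, adjusted until vesicles without peptide give no signal. For x mol% DSPE-PEG2000, use 0.4(100−x) mol% POPC, the same amount of cholesterol and 0.2(100−x) mol% sphingomyelin, swapping a little POPC for lipid dye. Make peptide-free preparations spanning x = 0 to 5. Incubate them with the stickiest conjugate under working conditions, such as 250 nM for 15 minutes.

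Score 20 or more vesicles per condition as membrane intensity at the equator divided by background, where 1 indicates no detectable binding. Take the smallest x at which the conjugate scores like unmodified Fab, likely about 2–3. Then make that mixture with one anchored peptide per 250 lipids, added in organic solvent ahead of electroformation. Any change of lipids calls for a fresh titration.

**Question 3. What shows that a bright ring now means recognition?**

Run conjugated and unconjugated Fab against coated vesicles bearing nothing, the target, or a target with essential residues replaced by alanine. Only the true target should produce rings, in agreement with antigen-positive and antigen-negative dog cells. Add target-bearing PEGylated POPC vesicles as a positive control, allowing that they may need 5 mol% PEG-lipid. Unconjugated Fab may bind only these, probably because thicker, stiffer membranes obscure the site, so that pattern need not mean peptide incorporation failed. These checks matter because the recipe has support from only one Fab.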